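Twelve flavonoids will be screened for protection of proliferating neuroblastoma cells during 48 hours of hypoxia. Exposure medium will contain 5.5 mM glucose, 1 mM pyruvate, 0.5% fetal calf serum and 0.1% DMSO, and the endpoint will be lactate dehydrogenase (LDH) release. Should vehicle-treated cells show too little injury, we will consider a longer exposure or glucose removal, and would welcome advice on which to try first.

I would start with neither. Both make the deprivation harsher, while the design may hold the cells' needs unusually low. A deficit has two sides, and where consumption has been turned down, even a severe cut in supply may produce none.

With only 0.5% serum, there is little stimulus for protein synthesis, and the ATP from glycolysis probably goes much further. Weak injury would then be blamed on mild hypoxia. Removing glucose might well kill the cells, but you would be screening against a different insult.

Serum withdrawal can largely abolish hypoxic damage in neuroblastoma, and a small residue can't be assumed to preserve it. Try 10% serum first, in fresh complete medium deoxygenated for about 15 hours under 95% N₂/5% CO₂, with no prior starvation. Correct for its LDH with cell-free wells.

Please write this in as a pilot, because the observation comes from one line and other groups get opposite results in some non-neuronal tumour cells. Cross full serum and no serum with hypoxia and normoxia, sample daily for three days, and select a point of definite but partial injury. Expect anything that slows translation to protect in this model. Use cycloheximide at 5 µg/mL as the positive control, and measure protein synthesis for each protective flavonoid before assigning it a more specific action.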